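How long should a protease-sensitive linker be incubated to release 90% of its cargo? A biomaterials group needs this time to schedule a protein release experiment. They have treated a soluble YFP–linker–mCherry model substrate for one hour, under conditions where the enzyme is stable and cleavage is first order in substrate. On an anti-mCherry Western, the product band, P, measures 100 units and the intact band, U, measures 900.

First-order cleavage leaves a fraction 1 − f = exp(−λt) intact, so the required time is ln(10)/λ. Finding λ requires molecule counts, which the bands supply only indirectly.

Let one free mCherry give k times the signal of one intact fusion. Then P/U = kf/(1 − f), which rearranges to f = P/(P + kU). Substitution gives

λ = ln[1 + P/(kU)]/t.

Taking the bands at face value sets k to 1 and predicts about 22 hours. However, free mCherry can be severely under-detected. If k were 0.1, the same bands would predict about three hours.

The group must therefore measure k before scheduling anything. They should blot equal amounts of exhaustively digested and untouched substrate alongside the sample, then divide the digested product signal by the untouched precursor signal. A borrowed value will not serve, because evidence for the bias is limited and k may be near 1 on their system. Finally, they should check f with an anti-GFP blot for the YFP half and with FRET loss scaled between the same two standards.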